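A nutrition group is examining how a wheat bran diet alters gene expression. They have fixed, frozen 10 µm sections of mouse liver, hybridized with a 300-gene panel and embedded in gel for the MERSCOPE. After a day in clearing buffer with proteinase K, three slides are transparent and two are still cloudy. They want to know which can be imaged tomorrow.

Passing all five would risk mistaking poor detection for low expression. Transcripts are decoded from fluorescent spots. Leftover protein and lipid scatter light and add background, so fewer spots are read correctly. Protease and detergent remove both, and cloudiness therefore tracks unfinished clearing. That inference fails in wheat inflorescences, where cell walls probably persist, making timed digestion, autofluorescence and DAPI staining the better guides. These sections, however, are mouse liver, which has no walls. The ordinary endpoint follows: image the three transparent slides, and continue clearing the other two according to the manufacturer's instructions.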